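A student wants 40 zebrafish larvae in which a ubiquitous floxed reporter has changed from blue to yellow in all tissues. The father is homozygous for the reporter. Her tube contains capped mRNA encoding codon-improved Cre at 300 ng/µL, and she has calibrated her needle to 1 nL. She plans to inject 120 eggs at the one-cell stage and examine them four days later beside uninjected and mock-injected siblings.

Question 1: When is a Cre dose of a few hundred picograms too small, and does that apply here?

Answer: It is too small when the injected material is TAT-Cre protein, which needs about 1 ng per zygote, probably because the enzyme is never replenished. Her tube holds mRNA, which the embryo translates repeatedly. Her 1 nL delivers 300 pg, a suitable amount of this transcript, so she should inject it as planned.

Question 2: Are 120 eggs enough?

Answer: They should be. Every egg inherits the reporter from the homozygous father. At this dose, she can expect somewhat over half to be healthy and most of those to convert fully, for an overall yield near one half. That gives her roughly 55 to 60 usable larvae, comfortably more than 40.

Question 3: Which larvae should she keep?

Answer: She should keep healthy ones that are evenly yellow and have no blue left. Yellow alone is insufficient, since mosaics show it too. The sibling controls show the unconverted colour and the background level of deaths and malformations.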